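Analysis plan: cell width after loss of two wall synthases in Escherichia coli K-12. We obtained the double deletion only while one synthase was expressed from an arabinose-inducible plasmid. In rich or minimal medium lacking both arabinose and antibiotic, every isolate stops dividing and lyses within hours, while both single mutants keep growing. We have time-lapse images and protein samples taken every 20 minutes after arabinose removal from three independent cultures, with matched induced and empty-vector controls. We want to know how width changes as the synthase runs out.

We will analyze these data as a depletion time course. A plasmid needed during construction is sometimes dispensable afterward, because biased recombination or a modest growth disadvantage can keep a viable mutant from being recovered. When failed construction is the only evidence of lethality, it is better to try curing the plasmid and to assay a sequenced null. Here, however, the finished strain lyses when expression is withdrawn, with no antibiotic present. It needs the supplied synthase under our conditions, so depletion is the appropriate design.

We will measure the width of intact cells at each time point and take the median for each culture, treating cultures as the replicates. Each median will be compared with that of the matched induced culture. The empty-vector controls will show whether the medium change itself affects width.

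Residual synthase will be quantified by immunoblot and plotted beside width and growth. We will also report the fraction of cells lysed, since late measurements represent only survivors. All figures will describe the cells as depleted.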